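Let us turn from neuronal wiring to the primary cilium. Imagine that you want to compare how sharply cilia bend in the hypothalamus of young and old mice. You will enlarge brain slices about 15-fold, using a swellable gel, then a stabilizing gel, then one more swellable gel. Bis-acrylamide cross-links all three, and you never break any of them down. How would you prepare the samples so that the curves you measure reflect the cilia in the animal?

Most of you would rinse each gel and cast the next. But a solid gel is still reactive. Some cross-linkers have used only one of their two vinyl groups, and the spare one stays on the network, available to the following polymerization.

So we quench between castings, and in mouse brain this improves the fidelity of expansion. We know that from doing the preparations, without a quantified comparison. It may keep the networks from bonding, or it may just loosen the gel or residual tissue. Either way you want it, because any bend introduced by the preparation goes into your curvature measurement.

Here is the recipe. Take the denatured, fourfold-expanded gel and bathe it in 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water. Add no monomer. Keep it gently moving at 37 °C for 2.5 hours. Wash with water for half an hour at 37 °C, and again at room temperature. Now cast and wash your stabilizing gel, and do it all once more before the last gel. Give both treatments to every slice, young and old alike.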